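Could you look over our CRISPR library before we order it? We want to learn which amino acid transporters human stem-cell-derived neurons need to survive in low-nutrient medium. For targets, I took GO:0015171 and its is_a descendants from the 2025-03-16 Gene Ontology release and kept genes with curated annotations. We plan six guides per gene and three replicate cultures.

First read the definition of every term that supplied a target, asking whether an amino acid actually crosses the membrane. Links between terms can be wrong even when each gene's annotation is right. Your release files glutamate-gated ion channels (GO:0004970) under amino acid transporters, although they conduct inorganic ions. A receptor knockout that changed survival would therefore look like a transport hit.

Subtract that term and its descendants, along with any other misplaced branch, then select genes annotated directly to what remains. Before ordering, confirm that the receptors have gone and familiar transporters remain.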